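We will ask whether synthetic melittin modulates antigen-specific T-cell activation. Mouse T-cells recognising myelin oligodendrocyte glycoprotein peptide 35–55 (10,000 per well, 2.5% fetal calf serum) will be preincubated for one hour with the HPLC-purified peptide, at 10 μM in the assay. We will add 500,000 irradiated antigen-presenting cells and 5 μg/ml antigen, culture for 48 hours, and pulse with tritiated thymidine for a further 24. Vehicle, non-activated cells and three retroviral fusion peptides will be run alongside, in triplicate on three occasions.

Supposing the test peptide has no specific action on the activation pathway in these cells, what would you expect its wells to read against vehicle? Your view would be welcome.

My first thought is what melittin does to membranes, regardless of signalling. It is the pore-forming peptide of bee venom, and it typically lyses mammalian cells at roughly 1 to 3 μM. At 10 μM, about 28 μg/ml, it is well above that range. HPLC purification won't help, because lysis is a property of the peptide itself.

Could anything in the wells protect the cells? Serum binds some melittin, but 2.5% is unlikely to remove most of it. The 500,000 antigen-presenting cells would soak some up, but they arrive after just 10,000 T-cells have faced it for an hour, and lysis takes minutes. They may well be damaged too. The fusion peptides won't control for this, since they are generally much less lytic.

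So even with no specific action on activation, I would expect the melittin wells to read far below vehicle, near background and at or below the non-activated cells. That would look like almost complete inhibition, but it would reflect dead cells failing to incorporate thymidine. I would titrate down into the tens of nanomolar, measure T-cell viability by dye exclusion after the preincubation and at the end of culture, and interpret proliferation only at concentrations that leave both cell populations intact.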